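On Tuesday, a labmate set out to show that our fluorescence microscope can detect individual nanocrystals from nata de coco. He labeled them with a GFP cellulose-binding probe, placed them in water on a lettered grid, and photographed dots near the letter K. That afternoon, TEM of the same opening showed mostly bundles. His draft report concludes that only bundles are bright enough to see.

The conclusion does not follow, because those bundles may have formed after the photograph, as evaporation pulled crystals together. Drying first would sacrifice much of the GFP signal. He should instead stir the labeled sample into the same mass of 2% gelatin, give it 15 minutes at 45 °C, and cool it before loading and blotting a fresh grid. Photographed promptly, the crystals still glow, and they remain apart, stationary and discernible for dry TEM. The technique is only lightly tested, so he should match groups of dots before judging any single one.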